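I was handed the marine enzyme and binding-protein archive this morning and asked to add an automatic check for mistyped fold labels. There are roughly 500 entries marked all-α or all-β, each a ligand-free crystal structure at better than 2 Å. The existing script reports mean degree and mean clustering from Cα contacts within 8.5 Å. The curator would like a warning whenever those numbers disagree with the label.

The routine move is to train on the existing output, but at 8.5 Å both folds are rich in triangles, and I would bury the curator in false warnings. I might then be tempted to add sequence-distance features, although changing the radius should be enough to rescue these two averages.

I'll recompute from 5.0 to 8.5 Å with adjacent residues included, going by tenths below 6 Å. I expect the best contrast around 5.5 Å. I can't simply take the smallest radius, because at 5.0 Å the graph is barely more than a chain.

Each radius gets its own logistic model using 2 × links/residues and the mean share of neighbour pairs that touch. I need verified labels for this, with one set of families for choosing the radius and another for measuring errors in each class. I'll also note how far the radius can drift before performance suffers.

If that margin is tiny, I'll try edges restricted to chain connections and chemical interactions, which tolerate more variation. Warnings will go to a person for review, since a mixed fold could resemble either class.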